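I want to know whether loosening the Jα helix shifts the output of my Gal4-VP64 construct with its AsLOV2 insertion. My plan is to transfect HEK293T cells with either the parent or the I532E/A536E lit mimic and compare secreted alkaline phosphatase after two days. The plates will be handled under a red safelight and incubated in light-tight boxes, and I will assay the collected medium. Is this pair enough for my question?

A "locked" AsLOV2 mutant can keep some light sensitivity, which shows up when it receives activating light for hours. In Gal4-VP64 insertion switches in these cells, overnight blue light can move the output of I532E/A536E or C450V about twentyfold. Labs differ in what they see, so for an illuminated experiment I would check my own construct, testing Q513L beside C450V against the parent's dark level.

Do my cells ever get that light? They go from a red safelight into a closed box, and AsLOV2 is not activated by red. The assay uses medium that is already off the cells. Whatever lets these mutants respond to light, it has nothing to act on here.

I532E/A536E destabilizes Jα and gives a partial shift toward the lit state in darkness, which is just the perturbation I want. I will describe it in those terms and won't equate it with full activation.

I need no extra mutants or illuminated plates. I'll transfect the pair, confirm comparable expression, subtract the medium blank and compare them as planned.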